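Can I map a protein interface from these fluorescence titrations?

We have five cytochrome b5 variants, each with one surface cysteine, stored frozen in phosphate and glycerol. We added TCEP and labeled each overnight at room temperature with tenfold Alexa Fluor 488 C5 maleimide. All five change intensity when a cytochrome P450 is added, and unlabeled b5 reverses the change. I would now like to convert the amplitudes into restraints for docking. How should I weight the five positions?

Hold off on weighting, because every restraint assumes that the dye sits on the residue you mutated. Stored cysteine variants can form disulfide dimers that TCEP fails to reduce, and overnight exposure lets maleimide react with lysines and the amino terminus. Such probes can still give a reversible binding signal. Your competition control therefore says nothing about dye position.

The first and last steps below matter most.

1. Run every unlabeled variant on nonreducing SDS-PAGE, before and after 10 mM DTT for 30 minutes at room temperature. If a band at twice the monomer mass persists, vary the concentration and time. TCEP resistance is unexplained and thinly documented, so test TCEP too, but use it only where it clears that band.
2. Reduce each batch under conditions that give essentially pure monomer.
3. Desalt thoroughly, as leftover DTT consumes dye, and proceed immediately so the cysteine cannot reoxidize.
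4. Label with a fivefold molar excess for two hours at room temperature near pH 7.4, then remove free dye. Cysteine-free b5 handled identically should remain nearly unlabeled. If incorporation is low, revisit reduction and desalting instead of adding dye or time.
5. Calculate dye concentration as the heme-corrected absorbance at 493 nm divided by (72,000 M⁻¹ cm⁻¹ × path length in cm). Expect about one dye per protein. Check your old probes on a gel as well, since a fluorescent dimer that DTT splits has dye somewhere other than the cysteine.
6. Digest with trypsin and run tandem mass spectrometry. Search for +698.099 Da and the hydrolyzed adduct at +716.110 Da on cysteine, lysine and the amino terminus. Accept only probes modified solely at cysteine. Intact mass counts dyes but cannot place them.

Then repeat the titrations with the accepted probes. Use their amplitudes as loose restraints, since intensity changes reflect the dye's surroundings and are not direct distances.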